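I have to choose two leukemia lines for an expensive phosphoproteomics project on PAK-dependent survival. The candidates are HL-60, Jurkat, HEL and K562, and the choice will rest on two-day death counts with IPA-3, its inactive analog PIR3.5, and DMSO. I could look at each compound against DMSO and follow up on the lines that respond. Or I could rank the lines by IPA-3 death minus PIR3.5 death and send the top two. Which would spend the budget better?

I'll take the first route, because the subtraction could discard a line for the wrong reason. PIR3.5 is mild in most leukemia lines, but at 20 μM for 48 hours it can kill around 90% of HL-60 while IPA-3 kills around 30%. HL-60 would score about minus sixty, and that would tell me nothing about its need for PAK. The analog's toxicity is unexplained, and IPA-3 need not share it.

So I need all three treatments from one culture per line, at a common density, say 2×10^5 cells/ml. A line could also look resistant by accumulating less drug. I'll measure IPA-3's own fluorescence by flow after an hour, exciting at 405 nm and reading at 450 nm, then subtract the untreated mean and divide by cell volume.

If PIR3.5 kills a line, I'll check another lot and keep that line in contention. Even a harmless analog wouldn't prove PAK dependence, so responders get an unrelated PAK inhibitor and a knockdown, with a negative knockdown counting only if phospho-Ser141 PAK2 falls. I'll book the mass spectrometer once those results pick the lines.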